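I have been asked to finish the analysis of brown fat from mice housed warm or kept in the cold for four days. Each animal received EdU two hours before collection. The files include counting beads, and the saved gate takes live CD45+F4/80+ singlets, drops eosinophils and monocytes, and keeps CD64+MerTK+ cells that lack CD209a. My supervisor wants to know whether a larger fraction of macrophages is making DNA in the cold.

First I check which cells the gate admits. Trouble arises when F4/80 alone defines macrophages, because monocyte-derived dendritic cells also carry it and may supply most of the cycling signal in cold brown fat. This gate requires both CD64 and MerTK and rejects CD209a, so those cells have already been removed.

I can go ahead as usual. For each mouse, I will divide EdU+ macrophages by all macrophages, then compare the housing groups. If that fraction rises, I will report that more macrophages are synthesising DNA in the cold.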